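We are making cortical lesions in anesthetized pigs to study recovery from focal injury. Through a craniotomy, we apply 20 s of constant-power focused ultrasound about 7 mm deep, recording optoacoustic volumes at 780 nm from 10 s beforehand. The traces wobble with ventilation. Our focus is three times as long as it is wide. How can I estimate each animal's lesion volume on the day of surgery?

Base the estimate on where the signal starts falling before switch-off. Coagulated brain scatters more and probably receives less light, so outlining the strongest enhancement could exclude your lesion's center.

Normalize each voxel as (signal − baseline median)/baseline median, and reject those that sink from the first moment of heating. With z along the beam, calculate r = √(x² + y² + (z/3)²) from the focus and average in 0.5 mm bands.

Ventilation can spoil a heating-curve fit even in undamaged tissue, so use slopes. Within the 20 s exposure, flag bands that first rise above noise and then have a minimum derivative below −5% per second. Make sure breathing alone does not trigger this in unsonicated cortex. For your focus, V = 4πr³. Report that at the inner and outer radii of the farthest flagged band.

Your depth is within the 1–2 cm light limit, although nearby vessels may distort the shape. The slope threshold has very little evidence behind it, and other groups' findings are inconsistent, so calibrate it on sections from your first animals.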